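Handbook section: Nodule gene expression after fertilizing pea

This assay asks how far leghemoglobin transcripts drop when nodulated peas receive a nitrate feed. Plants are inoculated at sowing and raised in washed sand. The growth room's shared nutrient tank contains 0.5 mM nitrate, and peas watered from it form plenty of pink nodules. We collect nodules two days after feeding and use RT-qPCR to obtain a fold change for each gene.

1. Prepare nitrogen-free Broughton and Dilworth solution and use it instead of the shared tank for the four weeks after inoculation. This step matters most. Nitrate that allows nodules to form can still repress leghemoglobin, so tank-fed controls may have undergone part of the response already. Effective nodules will supply the plants' nitrogen.

2. During the last two days, leave controls at 0 mM and feed treated plants 5 or 10 mM KNO₃. Give another group matching KCl to reveal salt effects.

3. Run 0.5 mM as its own two-day treatment. For each gene, calculate the fraction lost, f = 1 − (expression at 0.5 mM / expression at 0 mM). Apparent fold repression equals true fold repression × (1 − f), so losing half the baseline halves your answer.

4. Collect all groups at one age, because some leghemoglobin transcripts decline as nodules mature.

5. Assay the genes individually, placing a primer in an untranslated region where coding sequences are nearly identical. An abundant, less responsive transcript would dominate a pooled signal.

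6. Divide efficiency-corrected quantities by the geometric mean of two references verified as stable, such as ubiquitin and eIF4A, to correct for RNA input. Express results relative to 0 mM.

7. Confirm that KCl plants resemble controls and that class 1 phytoglobin transcripts rise at high nitrate. That rise argues against general RNA loss.

In Lotus japonicus, expect two days at 0.5 mM to cost about a third to two thirds of a leghemoglobin transcript. Evidence is limited and pea may differ, so rely on step 3, and add continuously tank-fed plants to learn their long-term response. Transcripts alone do not establish changes in protein or fixation. The tank remains suitable for non-fixing plants, or for questions about a rise from 0.5 mM, provided you label the comparison as low versus high nitrate.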